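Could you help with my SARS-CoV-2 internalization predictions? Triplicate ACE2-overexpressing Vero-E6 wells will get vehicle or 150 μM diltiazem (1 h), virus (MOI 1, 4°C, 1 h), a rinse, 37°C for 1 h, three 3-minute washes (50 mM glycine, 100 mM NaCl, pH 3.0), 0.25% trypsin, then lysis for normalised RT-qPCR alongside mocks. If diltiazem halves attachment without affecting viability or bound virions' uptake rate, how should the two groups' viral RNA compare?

At 4°C virions bind without being endocytosed, and warming lets that bound pool enter. One hour allows little replication, so the RNA remaining after stripping reflects the amount attached multiplied by the fraction taken up.

Could leftover surface virus distort this? Three acid washes followed by trypsin should remove most of it. Any residue should also scale with the amount attached, so it would raise both signals proportionally and preserve their ratio.

With half the attachment and unchanged uptake, diltiazem wells should contain about 50% of the vehicle wells' normalised viral RNA, roughly one cycle later by qPCR, with mocks at background. Reduced attachment alone would account for that whole drop.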